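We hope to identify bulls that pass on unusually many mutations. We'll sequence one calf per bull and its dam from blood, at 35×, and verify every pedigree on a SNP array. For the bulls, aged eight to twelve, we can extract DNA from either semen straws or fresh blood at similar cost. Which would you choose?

Pedigree mistakes usually top the list, but the array will expose them.

The choice is between sampling the material that is transmitted and sampling a substitute. A substitute can lose sequence independently, and then whatever was faithfully passed on from that stretch appears to have no source.

Human blood does this when a clone carrying a deletion takes over: a child inheriting the affected haplotype seems to have hundreds of new mutations, which pass standard filters. Its frequency in cattle is uncertain, but the error would run upward and could cost a good bull his place in the programme.

Choose semen, which a loss confined to blood cannot affect. Your dams are still represented by blood, however, so a very high count could reflect a somatic deletion in the mother. Before attributing one to either germline, plot the calf's calls by chromosome position. If they crowd into one region, look for loss of heterozygosity and a trace of alternate reads in the dam. Test another of her tissues if necessary, where the variants should be heterozygous. Exclude any such region, and compare the remaining count with those of calves from similarly aged parents.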